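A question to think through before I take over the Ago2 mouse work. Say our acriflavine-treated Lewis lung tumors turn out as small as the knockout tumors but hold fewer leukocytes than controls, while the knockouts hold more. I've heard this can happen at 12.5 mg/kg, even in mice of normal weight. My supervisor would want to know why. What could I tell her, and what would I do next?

I could describe the pattern firmly, but its cause is unsettled. In this model, deletion enriches tumors for leukocytes and holds back growth through adaptive immunity. Acriflavine lowers leukocyte numbers and slows growth by a separate route that remains unidentified.

The drug might injure host immune cells, perhaps through another target such as DNA topoisomerase. Treated tumors might instead simply attract fewer cells. A low count cannot separate those ideas, and normal weight doesn't exclude immune suppression, so I mustn't tell her that it kills leukocytes.

Fortunately, our decision doesn't depend on the cause. Results aren't consistent between labs, so my job is to see whether the split occurs here. I'll count CD45+ cells per milligram in same-day vehicle, drug and knockout samples, near treatment day five and again near day 17 of tumor growth. Alongside that, I'll measure how much each intervention slows growth relative to its control in normal and Rag2-deficient mice.

If drug and deletion part ways on either test, I'll draw our immune conclusions from the deletion alone.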